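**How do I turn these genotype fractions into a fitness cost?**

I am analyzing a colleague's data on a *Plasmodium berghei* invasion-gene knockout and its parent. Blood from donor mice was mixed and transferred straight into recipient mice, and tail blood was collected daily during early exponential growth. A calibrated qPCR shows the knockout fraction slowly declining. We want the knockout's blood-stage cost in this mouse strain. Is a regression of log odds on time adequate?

**Top answer:** Yes, that regression answers your question. With invasion knockouts, the usual worry arises when parasites compete in culture, because a supplement such as AlbuMAX can give a very different cost from serum. Your parasites went directly from mouse to mouse and did all their growing in the host you want to describe. No supplement was involved, so there is no reason to add a comparison of culture media.

For each mouse, calculate ln[p/(1−p)], where p is the knockout fraction, and regress it on days since transfer. Leave out readings beyond the range your qPCR can quantify. Changing the sign of the slope gives the cost per day, which is also roughly the cost per cycle because *P. berghei* takes about 24 hours to complete one.

Average the slopes and calculate a confidence interval with mice as the replicates, since repeated samples from one animal are not independent. Check that the plots are reasonably straight, and report the value as the cost during early blood-stage infection in that mouse strain.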